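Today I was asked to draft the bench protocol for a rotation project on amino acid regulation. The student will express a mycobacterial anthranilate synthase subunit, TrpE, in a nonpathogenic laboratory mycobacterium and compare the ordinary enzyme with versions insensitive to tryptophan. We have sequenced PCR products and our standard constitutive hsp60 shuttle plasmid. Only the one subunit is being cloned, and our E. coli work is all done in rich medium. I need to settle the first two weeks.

It is tempting to assume that a lone subunit in well-fed cells will be harmless. Neither condition is dependable protection. E. coli expresses genes from hsp60, and the insensitive alleles may be impossible to recover in DH5α while the ordinary one clones normally. Chorismate depletion or excess anthranilate could explain this. Support is limited, especially across species, so I will include small DH5α transformations as a check.

The central instruction will be to save most of each variant ligation for direct electroporation into the mycobacterium.

In week one, the student will prepare competent mycobacteria, clone with two different restriction ends, exchange the ligations into water, and electroporate. The full recovery gets plated on 25 µg/mL kanamycin because transformants will be scarce. A ligation without insert will measure background.

In week two, assuming a fast grower, the student will run colony PCR across a vector-insert boundary, which checks orientation and ignores the native gene. Confirmation will use digested and sequenced PCR products spanning the promoter and all of trpE. I will explain that returning the plasmids to E. coli for minipreps risks losing them.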